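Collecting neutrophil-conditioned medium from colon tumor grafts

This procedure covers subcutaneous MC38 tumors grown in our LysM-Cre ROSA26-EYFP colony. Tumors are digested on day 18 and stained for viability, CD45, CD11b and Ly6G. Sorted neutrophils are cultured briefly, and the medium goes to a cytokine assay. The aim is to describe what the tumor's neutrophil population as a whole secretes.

The customary sort takes EYFP-positive Ly6G-positive cells, but that can discard most tumor neutrophils. Although the reporter marks a majority in healthy blood, it may mark only a fifth in mammary tumors, alongside half the monocytes, macrophages and CD11b+ dendritic cells. Breeding Cre to homozygosity is no dependable remedy.

1. Sort live CD45+ CD11b+ Ly6G+ cells whatever their EYFP signal. A labeled minority may not secrete what the whole population does.
2. Record the EYFP-positive fraction within that gate, using a graft from a Cre-negative host as background. Not every lab sees low labeling, and mammary estimates cannot replace an MC38 measurement.
3. Run each donor's lung and blood alongside, because labeling varies by site. Lung neutrophils generally fare better, and almost uniformly yellow alveolar macrophages rule out a failed driver or reporter.
4. If many tumor neutrophils are dark, test reporter recombination in sorted bright and dark cells by genomic PCR. Fluorescence alone cannot separate an unrecombined locus from a dim signal.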